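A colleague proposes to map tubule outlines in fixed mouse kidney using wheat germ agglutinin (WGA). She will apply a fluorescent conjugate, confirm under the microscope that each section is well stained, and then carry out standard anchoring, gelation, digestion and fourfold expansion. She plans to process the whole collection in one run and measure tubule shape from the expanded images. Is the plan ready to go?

It needs a pilot first, because her quality check comes before the steps where signal can be lost. Expansion will dilute the label 64-fold, and in fixed mouse brain WGA signal is also poorly retained with ordinary anchoring. There, biotinylated WGA secured with streptavidin acrylamide is brighter. Labs' results are mixed, and carryover to kidney isn't established, so she should check both the loss and the benefit.

She should process one section as proposed. Its neighbor should receive biotinylated WGA, a wash, streptavidin acrylamide and another wash, with no free biotin present. After anchoring, gelation, digestion and washing, it gets a biotin-coupled dye overnight, then is washed and expanded. A third section should follow that route without the lectin. This control matters because kidney is rich in endogenous biotin, which could pass for tubule staining.

With imaging settings matched, she should keep her protocol if the tubules are clear. If both stains are faint, she should inspect staining and penetration before gelation. If hers is faint and the streptavidin section clearly surpasses it and the control, she should switch for the collection.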